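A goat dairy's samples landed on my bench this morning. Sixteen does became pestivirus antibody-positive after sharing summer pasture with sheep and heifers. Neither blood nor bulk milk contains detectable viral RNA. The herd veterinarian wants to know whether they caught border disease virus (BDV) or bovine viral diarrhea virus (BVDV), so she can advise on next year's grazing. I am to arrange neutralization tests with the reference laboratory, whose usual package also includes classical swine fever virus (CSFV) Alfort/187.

A titer comes from diluting serum until it no longer protects cells from a particular strain. Ranking titers therefore tells me only which of the offered strains the antibodies fit best. Something can win comfortably without being the cause.

These does grazed with sheep, so a CSFV-related ovine pestivirus is a third candidate. Would the package reveal it? Probably not. In sheep, antibodies to it neutralize genotype 2 CSFV very well, yet usually neutralize genotype 1 less well than BDV. Alfort/187 is genotype 1. I could get a convincing BDV result for the wrong reason, and any follow-up that depended on a high CSFV titer would never happen.

My request must therefore put genotype 2 in the initial run. I want both Diepholz and Catalonia01 beside Alfort/187, since even those two can disagree severalfold. The rest will be BVDV-1, BVDV-2, a reference BDV, a regional BDV and the ovine virus if they hold it. I will specify parallel titrations to true endpoints, allowing for dilutions beyond about 1:30,000.

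For each doe, I will reduce the results to one maximum per species, with no averaging of genotypes. Then I will calculate the largest maximum divided by the second largest. Four or above names the closest match, anything less is indeterminate, and a herd conclusion needs the does to agree.

BDV earns a "probable" only by outranking genotype 2 along with the others. Should genotype 2 exceed BDV and BVDV by fourfold or more, I will suspect the CSFV-related virus and refer the herd to the veterinary authority. Neither those titers nor a supporting CSFV E2 blocking ELISA can distinguish it from swine fever.

I am borrowing from sparse evidence in recently infected sheep. Goats, older infections and mixed exposures may behave differently. To check, I will have placentas and dead kids saved for sequencing, since even a positive CSFV PCR in the 5′ untranslated region could be a cross-reaction.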